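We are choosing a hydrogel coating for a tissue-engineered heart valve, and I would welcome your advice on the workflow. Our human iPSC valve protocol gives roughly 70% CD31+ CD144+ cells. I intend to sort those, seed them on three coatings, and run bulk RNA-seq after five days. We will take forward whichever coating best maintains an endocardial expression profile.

Seed the gels with sorted CD144+ LEPR+ CLDN5− cells, and grow the CLDN5+ cells separately as a vascular reference. Your present gate holds both subtypes. A coating that vascular cells attach to poorly could therefore win without doing anything to maintain endocardial identity.

First find antibodies that recognise LEPR and CLDN5 from outside the cell. Include living vascular endothelium as a control, because many CLDN5 reagents work only after permeabilisation. At the sorter, exclude dead cells and doublets, take CD144+ events, and place both subtype gates using fluorescence-minus-one samples. Should LEPR be too dim, take CD144+ CLDN5− cells and confirm LEPR enrichment by qPCR. NPR3 is no fallback, as valve endothelium lacks it, and low NPR3 should not count against a coating either.

Before seeding, check that your cells have more ADGRG6 and ART4, and less PDGFB and A2M, than the reference. Rehearse all this once, since the sort is unproven on most lines. It gives immature endocardial-enriched cells, so claiming valve identity will require comparison with primary valve cells.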